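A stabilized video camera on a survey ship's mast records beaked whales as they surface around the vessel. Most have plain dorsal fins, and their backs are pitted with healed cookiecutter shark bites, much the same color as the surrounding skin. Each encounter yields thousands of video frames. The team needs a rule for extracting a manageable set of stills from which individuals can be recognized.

Start from how each mark reaches the sensor. A fin is an outline, whose apparent length shrinks roughly as cos θ, where θ is the turn from broadside. A healed bite is a hollow, probably revealed by shading, so it can become clearer as the outline worsens. A broadside cutoff therefore removes usable scars. Both marks, however, need sharpness and contrast. It follows that you should extract stills with readable detail at any angle or range, grade those two properties, and score angle and fin visibility separately. No best angle is established, so track known scars through your footage.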